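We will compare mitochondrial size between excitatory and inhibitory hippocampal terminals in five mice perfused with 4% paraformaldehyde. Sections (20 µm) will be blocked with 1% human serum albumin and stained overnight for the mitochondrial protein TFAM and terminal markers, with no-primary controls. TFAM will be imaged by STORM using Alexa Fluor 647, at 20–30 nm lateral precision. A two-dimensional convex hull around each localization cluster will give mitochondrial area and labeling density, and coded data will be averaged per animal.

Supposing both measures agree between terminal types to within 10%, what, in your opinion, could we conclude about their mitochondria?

The obvious reading is that both terminal types contain mitochondria of similar size and protein density. That requires the label to fill or outline the organelle, however, and TFAM packages mitochondrial DNA into nucleoids. These are roughly 100 nm across, whereas presynaptic mitochondria are typically several hundred nanometres long and may contain one, several or none. At 20–30 nm precision, the hulls will mostly outline nucleoids, so mitochondria differing twofold in area could give identical measurements. Coding and averaging cannot correct this.

The result would support similar nucleoid size and TFAM labeling density, leaving mitochondrial size unknown. To compare that, stain an outer membrane protein such as TOM20.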